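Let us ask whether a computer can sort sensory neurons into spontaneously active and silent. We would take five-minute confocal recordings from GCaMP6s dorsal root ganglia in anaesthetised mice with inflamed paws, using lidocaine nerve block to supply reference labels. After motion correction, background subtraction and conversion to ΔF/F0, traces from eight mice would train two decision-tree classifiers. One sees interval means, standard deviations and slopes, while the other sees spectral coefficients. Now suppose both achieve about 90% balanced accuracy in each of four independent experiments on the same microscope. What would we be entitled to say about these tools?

I first wonder whether the traces contain the distinction. GCaMP6s transients last roughly a second or two, so a neuron bursting once a minute gives about five visible events per recording. Steady firing at several hertz could merge into a plateau that normalisation hides, although lidocaine would reveal it as a fall in fluorescence. Such misses cannot dominate the labelled cells if balanced accuracy reaches 90%.

Could the trees have memorised quirks of eight mice? That should hurt performance in new animals, and four independent experiments with two different feature sets argue strongly against it.

I also need to set the error rate beside the prevalence. If sensitivity and specificity are both 90% and, for illustration, 100 of 1,000 neurons are active, I get 90 true and 90 false positives. The accuracy is real, but the raw count would read 18% instead of 10%.

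I would say that both tools reproduce lidocaine-referenced labels at about 90% balanced accuracy in new experiments with this preparation and microscope, with neither shown to be better. I would report sensitivity and specificity separately, use them to correct estimates of the active fraction, and revalidate before changing microscope or indicator.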